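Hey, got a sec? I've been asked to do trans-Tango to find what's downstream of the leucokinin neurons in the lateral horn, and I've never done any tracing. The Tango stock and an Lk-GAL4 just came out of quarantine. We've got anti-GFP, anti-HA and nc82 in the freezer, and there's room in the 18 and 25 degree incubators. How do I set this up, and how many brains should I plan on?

It takes one cross, and I'd plan on 15 to 20 experimental brains, plus about five controls. Allow six to seven weeks.

1. Check that your stock includes the reporters, usually UAS-myrGFP and QUAS-mtdTomato-3xHA on the X. Cross about ten Tango virgins to five Lk-GAL4 males, and cross Tango to w1118 as a background control.
2. Raise the crosses at 18°C, which improves labeling. Collect progeny without balancers and age them two to three weeks at 18°C. Keep the sexes separate, since signal can differ.
3. Fix dissected brains in 4% paraformaldehyde for 20 to 30 minutes, wash in PBS with 0.3% Triton, and block in 5% goat serum.
4. Stain for two nights at 4°C with anti-GFP (about 1:1,000) for Lk cells, anti-HA (1:100 to 1:500) for partners, and nc82 (1:30) for neuropil. Wash, then give secondaries (1:500) two nights. Because nc82 is mouse, the other two need different hosts.
5. Image whole brains at 20x and the lateral horn region at 40x, trusting cells that recur across brains and are absent from controls.

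Lk-GAL4 also labels subesophageal and ventral cord neurons, so some partners will be theirs. Check your candidates against the lateral horn cells' outputs in FlyWire, and remember that trans-Tango can miss targets reached by diffusing peptide. If labeling is faint, age spare siblings another week.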